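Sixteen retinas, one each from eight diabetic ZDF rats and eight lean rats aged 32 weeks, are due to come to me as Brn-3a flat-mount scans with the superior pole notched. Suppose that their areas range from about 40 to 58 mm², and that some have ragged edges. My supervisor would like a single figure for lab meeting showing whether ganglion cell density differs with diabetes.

Each scan arises from a cup of tissue that is cut free and flattened, with more or less of its rim attached. That rim holds few ganglion cells, so having less of it raises count over area although the cells are the same. Losing the outer 30% adds almost a fifth.

I therefore need matching ground in every retina. I'll overlay the discs, turn the notches upward, close the relief cuts and measure density only where all sixteen have tissue. My figure will show that comparison, with whole-mount density beside it.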